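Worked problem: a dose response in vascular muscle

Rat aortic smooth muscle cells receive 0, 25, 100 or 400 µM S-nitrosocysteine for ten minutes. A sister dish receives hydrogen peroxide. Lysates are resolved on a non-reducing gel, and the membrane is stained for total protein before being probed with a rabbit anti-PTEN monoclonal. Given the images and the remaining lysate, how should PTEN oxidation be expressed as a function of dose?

Measure disappearance of the reduced band. The familiar fraction, oxidized/(oxidized + reduced), can understate the response because S-nitrosocysteine can yield oxidized PTEN that the antibody detects weakly. Divide reduced-band intensity by total-protein stain to obtain R, then plot 100 × (1 − R_dose/R_untreated).

Next, incubate split lysates with vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C in darkness, quench with maleimide and blot again. Recovery with DTT but not ascorbate supports a disulfide. The effect is documented for only one monoclonal, so repeat this test whenever the antibody changes.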